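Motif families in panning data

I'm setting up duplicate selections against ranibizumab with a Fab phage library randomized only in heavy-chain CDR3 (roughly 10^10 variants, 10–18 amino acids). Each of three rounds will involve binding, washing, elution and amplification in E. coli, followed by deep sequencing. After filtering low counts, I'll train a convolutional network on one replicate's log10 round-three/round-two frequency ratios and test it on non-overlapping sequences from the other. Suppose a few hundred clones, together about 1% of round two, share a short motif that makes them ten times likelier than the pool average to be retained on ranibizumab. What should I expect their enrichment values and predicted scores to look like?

Expect the motif clones to have log10 enrichment values centred near +1, with predicted scores clustered near or slightly below that, clearly above most of the pool.

A clone's frequency changes by its retention relative to the pool average, so a tenfold advantage takes this family from about 1% of round two to about 10% of round three. Everything else collectively falls from 99% to 90%, a log10 change of only about −0.04, although individual clones will vary widely.

Growth differences in E. coli also enter these ratios, but to erase the signal they would have to impose a roughly tenfold penalty across the family. With a shared framework and hundreds of different flanking sequences, they are much more likely to add scatter around +1. Counting noise is also manageable. At a million round-two reads, an average family member would have roughly 30 reads, giving an error of around 0.1 log unit.

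A short motif repeated in many sequence contexts is just what a convolutional filter learns well. Removing sequences shared between replicates prevents the network from scoring by memorising clones, while leaving the motif available in the remaining ones. Held-out carriers should therefore score high, with a narrower spread than their measured values, because the model captures their common advantage and averages away much of the clone-specific noise.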